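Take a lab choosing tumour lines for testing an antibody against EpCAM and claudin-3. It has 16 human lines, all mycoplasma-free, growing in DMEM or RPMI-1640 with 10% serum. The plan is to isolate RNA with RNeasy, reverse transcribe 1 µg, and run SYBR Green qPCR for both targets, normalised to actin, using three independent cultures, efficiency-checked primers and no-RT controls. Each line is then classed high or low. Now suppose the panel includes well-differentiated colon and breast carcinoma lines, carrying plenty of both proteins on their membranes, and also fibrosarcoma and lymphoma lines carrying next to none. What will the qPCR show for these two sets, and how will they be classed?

We are measuring messenger RNA, whereas the antibody binds protein at the cell surface. Translation, trafficking and turnover can shift the relationship between the two, perhaps enough to reorder lines with similar expression. To confuse these two sets, though, they would have to override a very large difference in transcription. EpCAM and claudin-3 belong to the epithelial programme, which is strongly active in well-differentiated carcinomas and largely silent in fibrosarcomas and lymphomas. Those lines lack the proteins because they make very little of the message, so RNA is a sound guide here.

We therefore expect both targets to amplify early in the colon and breast lines, and late or not at all in the others. As a rough estimate, the gap will be seven to ten cycles or more after normalisation, or at least a hundredfold to a thousandfold, far beyond variation in actin or between cultures. We will class the carcinoma lines as high for both targets and the fibrosarcoma and lymphoma lines as low, in agreement with their surface protein.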